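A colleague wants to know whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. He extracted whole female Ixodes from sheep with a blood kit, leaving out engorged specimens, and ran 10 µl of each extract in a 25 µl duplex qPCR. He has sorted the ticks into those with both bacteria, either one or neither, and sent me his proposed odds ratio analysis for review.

Retest every tick negative for either bacterium at a validated volume, starting with 2 µl in duplicate, before computing the odds ratio.

Excluding engorged specimens does not remove inhibition, which can survive a blood kit even in flat ticks taken from hosts. It tends to abolish amplification in particular extracts without delaying the rest. Losing both signals inflates the double negatives and can create an association. Losing just one turns a coinfection into a single infection, so one good curve cannot vouch for the other target.

To validate, choose 40–50 negative extracts covering the feeding stages collected. Spike both targets into the master mix at 10,000 copies each per reaction, and test 2, 5 and 10 µl against a spike-only control. Check Cq, but above all count complete failures per target. Accept only a volume with none, going lower if needed. Then rebuild the table from the retests, without applying correction factors.

Not every laboratory sees this effect, and the spikes will show whether his chemistry does.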